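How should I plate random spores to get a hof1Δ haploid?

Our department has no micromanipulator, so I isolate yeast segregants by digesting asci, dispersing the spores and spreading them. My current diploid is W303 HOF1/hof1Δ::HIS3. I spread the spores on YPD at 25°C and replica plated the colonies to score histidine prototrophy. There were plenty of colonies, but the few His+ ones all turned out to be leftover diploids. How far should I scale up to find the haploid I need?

Change the plates before scaling up. W303 hof1Δ spores die on YPD at 25°C, whereas most grow on synthetic glucose medium at that temperature. A spread spore faces the same conditions as a dissected one, so your mutants were probably lost before you made the replicas.

1. Make synthetic complete agar with 6.7 g yeast nitrogen base containing ammonium sulfate, 20 g glucose and 20 g agar per litre, plus complete supplements. Include adenine, tryptophan, leucine, histidine and uracil. Leaving the histidine in lets wild-type spores grow as your control.
2. Digest and disperse as before, then spread directly on this agar, with no recovery period in YPD broth. Plate thinly so that large colonies cannot overrun small ones.
3. Incubate at 25°C or just below. Start with four to seven days, and wait longer if tiny colonies are still emerging.
4. Patch every colony from a chosen area, whatever its size. Score the marker and test mating type to exclude diploids, using synthetic plates at the same temperature throughout.
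5. Divide the number of mutant haploids by the number of wild-type haploids. The result should approach one. If it is much lower, spread one spore preparation on both media, at 25°C and somewhere cooler, and adopt the condition with the best ratio.
6. Promptly freeze several separate mutants of the usual small size. An exceptionally vigorous one may have adapted or gained a suppressor.
7. Grow those stocks, and do later crosses, on synthetic medium too, because YPD also harms established mutants. Avoid 30°C for germination, where even synthetic plates generally fail.

The mechanism is unknown, and the evidence concerns this one deletion in W303. With another mutant or background, run the comparison in step 5 before changing your routine.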